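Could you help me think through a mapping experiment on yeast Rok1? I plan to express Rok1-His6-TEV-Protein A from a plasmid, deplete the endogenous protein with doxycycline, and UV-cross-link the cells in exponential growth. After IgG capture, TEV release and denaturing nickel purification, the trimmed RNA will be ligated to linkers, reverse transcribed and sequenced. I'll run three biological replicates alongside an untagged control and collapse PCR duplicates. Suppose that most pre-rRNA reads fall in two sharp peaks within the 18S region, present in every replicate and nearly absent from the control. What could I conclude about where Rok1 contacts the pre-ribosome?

You could conclude that Rok1 directly contacts pre-rRNA in living cells at two main sites within the 18S sequence, consistent with its role in small-subunit assembly.

UV cross-links protein to RNA only at essentially contact distance, and denaturing nickel purification removes noncovalently associated partners. Reproducibility, duplicate removal and the nearly empty control make background or PCR jackpots poor explanations.

A bulky tag could in principle disturb binding, but Rok1 is essential, and your cells are growing exponentially with the endogenous protein depleted, so the tagged version is evidently doing its job. Obstruction would also tend to weaken a contact, and would be unlikely to create two sharp, reproducible ones.

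Use recurrent deletions or substitutions within the reads to pinpoint the cross-linked nucleotides, then place both peaks on the 18S secondary structure and a pre-ribosome model. If they lie together in the folded RNA, they may form one docking site; if far apart, they suggest separate contacts. Either way, you can report them as Rok1's principal pre-rRNA cross-linking sites.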